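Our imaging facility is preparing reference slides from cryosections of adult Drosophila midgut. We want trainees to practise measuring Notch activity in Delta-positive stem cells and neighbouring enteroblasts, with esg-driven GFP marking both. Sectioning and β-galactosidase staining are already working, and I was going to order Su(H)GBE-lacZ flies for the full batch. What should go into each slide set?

Build the set around E(spl)mβ-lacZ, which reveals weak Notch activity in stem cells and much stronger activity in enteroblasts. Su(H)GBE-lacZ would wrongly teach trainees that stem cells have none.

Include reporter-free sections, and have trainees subtract the median of matching cells there from each cell's mean. Add reporter sections from adults expressing Notch RNAi, matched for temperature and reporter dosage, to confirm that the faint signal disappears.

The supporting evidence is qualitative, so first check in your own sections that normal stem cells without bright neighbours exceed background.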